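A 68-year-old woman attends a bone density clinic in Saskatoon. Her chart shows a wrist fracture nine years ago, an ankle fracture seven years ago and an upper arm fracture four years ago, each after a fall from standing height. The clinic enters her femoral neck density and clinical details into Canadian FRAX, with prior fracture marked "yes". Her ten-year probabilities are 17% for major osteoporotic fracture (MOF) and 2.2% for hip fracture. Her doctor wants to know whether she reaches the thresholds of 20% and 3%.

**1. How are these probabilities produced, and what gets lost?**

FRAX combines bone density with clinical risk factors, reducing the whole fracture history to yes or no. One broken wrist therefore counts the same as several fractures or a painful vertebral collapse. Site and number still matter years later, even with bone density included. MOF risk runs roughly 30% above the estimate after clinical vertebral or multiple fractures, and hip risk roughly 70% above it after multiple fractures.

**2. What should her doctor calculate?**

First, confirm that she is at least 40 and that every fracture preceded the scan by more than two years.

Second, count distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet, and note any that are vertebral. Her count is two.

Third, run FRAX with femoral neck density and prior fracture entered, as the clinic did.

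Fourth, use the first rule that fits:

- For two or more fractures, multiply MOF by 1.3 and hip by 1.7.
- For one clinical vertebral fracture, multiply only MOF by 1.3.
- For any other history, including a lone hip fracture, change nothing.

Finally, compare with the thresholds. Her MOF probability is 17% × 1.3 = 22.1%, and her hip probability is 2.2% × 1.7 = 3.7%. She exceeds both.

**3. How firm is that answer?**

The factors have only internal validation, mostly in women. The hip factor is imprecise, and the excess after exactly two fractures may be smaller, so record the original values too. The factors are not established for other countries' models, FRAX without bone density or symptomless vertebral fractures seen only on imaging. A clinic with follow-up can check each history group by dividing observed ten-year incidence, with death as a competing risk, by mean adjusted probability. The ratio should be near one.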